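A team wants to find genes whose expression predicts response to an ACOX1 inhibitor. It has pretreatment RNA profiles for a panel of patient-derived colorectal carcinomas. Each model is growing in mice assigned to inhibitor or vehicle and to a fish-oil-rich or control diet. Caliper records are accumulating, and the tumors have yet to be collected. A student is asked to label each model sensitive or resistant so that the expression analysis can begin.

**Question 1. Models are usually labeled by tumor volume, which could put responders in the resistant class here. Why?**

When the host eats plenty of fish oil, blocking ACOX1 can reduce the cancer-cell population without detectably reducing the lump. The room seems to be taken up by fluid, necrosis and perhaps stroma. A gene search built on volume would inherit any wrong labels. Response should therefore be defined beforehand by surviving cancer, with size and weight as supporting data.

**Question 2. How should the student obtain the response values?**

Collect all arms after an equal time on treatment. Photograph and weigh the intact tumors, then bisect, drain uniformly and reweigh them, logging the loss as fluid. Carefully fix and paraffin-embed full cross-sections. At three or more evenly spaced levels, stain for pan-keratin, vimentin and nuclei, using adjacent H&E to map necrosis. Keratin-negative models need a human-specific marker.

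The decisive step is to scan whole sections and measure only non-necrotic, keratin-positive cells with intact nuclei. Attractive fields overrepresent survivors, and dead fragments can retain keratin. Work blind with fixed thresholds, remove skin from the analysis, and record vimentin-positive, keratin-negative stroma separately.

Divide viable cancer area by total tissue area, counting necrosis and stroma but no tears or emptied cavities. Multiply this fraction by drained weight to obtain each mouse's burden, and report both factors. For each model, compare inhibitor with vehicle within each diet and test the diet-by-drug interaction on log burden. Take these diet-specific drug effects into the gene search.

**Question 3. What must be checked before trusting the labels?**

The bias rests on little evidence, and its magnitude is unknown. Wherever volume and burden give different labels, look for fluid, necrosis or stroma that accounts for the difference. Confirm automated scores by hand in every arm, and track tissue loss, since discarding ripped sections could eliminate strong responders. Volume suffices where composition proves alike across arms.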